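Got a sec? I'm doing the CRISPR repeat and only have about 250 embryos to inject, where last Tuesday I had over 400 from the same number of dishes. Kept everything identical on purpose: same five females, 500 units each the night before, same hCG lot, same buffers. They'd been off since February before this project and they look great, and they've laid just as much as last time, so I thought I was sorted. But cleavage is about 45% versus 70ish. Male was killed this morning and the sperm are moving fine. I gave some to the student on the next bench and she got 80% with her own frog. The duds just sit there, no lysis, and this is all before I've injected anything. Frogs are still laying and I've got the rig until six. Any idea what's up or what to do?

It's most likely the eggs, because those females were ovulated only last Tuesday. The ovary holds enough oocytes for a full second clutch a week later, but cleavage can fall to roughly two-thirds of the first week's rate, however well the frogs look. That drop isn't firmly established, but it fits your numbers, and the student's 80% largely clears the sperm.

For today:

1. Ask whether she can spare eggs, which is your quickest route to good embryos. Fertilising some beside yours with your buffers also checks those: if hers do well, it's your frogs.
2. Fertilise fresh eggs from each female separately, as one or two may be dragging down the average. Rotation at 20 to 30 minutes shows which are worth using.
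3. Set up more dishes now from the best females, staggered to suit your injecting. Matching last week takes about 1.5 times the eggs and dishes in total, so score cleavage early and top up if needed. Squeeze no more than hourly, within your protocol's limits.
4. Drain the eggs, spread them in a monolayer, add generous sperm and wait five to ten minutes before flooding with 0.1× MMR. Keep the remaining testis cold.

Inject the 250 now if they're still young enough, and pick rotated eggs from later rounds. Keep uninjected siblings from each clutch, since poor eggs can develop defects that mimic a phenotype. If those controls gastrulate badly or you end up short, repeat with females rested for at least three months. Either way, these five now need that rest too.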